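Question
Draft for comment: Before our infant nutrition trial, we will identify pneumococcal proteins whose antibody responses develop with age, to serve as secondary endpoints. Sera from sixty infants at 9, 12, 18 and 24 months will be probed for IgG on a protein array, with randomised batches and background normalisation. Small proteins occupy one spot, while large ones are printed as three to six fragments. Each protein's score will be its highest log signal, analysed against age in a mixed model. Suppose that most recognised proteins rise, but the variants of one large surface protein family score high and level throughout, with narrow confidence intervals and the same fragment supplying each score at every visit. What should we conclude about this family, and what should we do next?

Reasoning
My first temptation is to say that responses to this family are already mature by nine months, making it useless as a developmental endpoint. I should check what else could draw that flat line.

Maternal IgG seems a poor explanation, because it should be largely gone by nine months and would keep falling. A general assay failure does not fit the rises in other proteins. Batches were randomised, and the narrow intervals argue against a trend lost in noise.

But what exactly is flat? For a small protein, the highest signal is its only signal, so any measurable rise shows. For a fragmented protein, the maximum follows the whole response only if the brightest piece behaves like the rest. Here the same fragment wins at every visit, so I have effectively modelled one fragment per variant and discarded the other two to five. Those could climb severalfold without moving the score, as long as they stayed below the winner.

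Is there reason to think the winner is unrepresentative? A signal already high at nine months and unchanged through fifteen more months of pneumococcal exposure is odd. It might reflect an early response that has plateaued, but it could also be a saturated spot, cross-reactive antibody or a domain that binds immunoglobulin regardless of specificity. Background normalisation would not remove those. Agreement among variants hardly reassures me, since they may all share that domain.

I could dilute sera to investigate the bright fragment, but whatever the cause, it would still be concealing its neighbours. Their measurements already exist, so looking at them costs no serum and addresses the endpoint question directly.

I am sure these scores cannot show that the whole family's response is static, though hidden rises remain a possibility to test. I would conclude only that the brightest fragments give level signals, and keep the family under consideration. Then I would refit the age model for each fragment separately, allowing for the extra comparisons, and carry forward any region that rises consistently across variants as an endpoint in its own right.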